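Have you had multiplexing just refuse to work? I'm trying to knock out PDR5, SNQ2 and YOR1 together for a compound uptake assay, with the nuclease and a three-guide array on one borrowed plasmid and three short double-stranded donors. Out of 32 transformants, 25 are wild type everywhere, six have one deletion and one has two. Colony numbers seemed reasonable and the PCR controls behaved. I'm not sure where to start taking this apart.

With 25 of 32 fully wild type and reasonable colony numbers, I'd suspect weak cutting first, since efficient cutting kills most unrepaired cells.

1. The array may be poorly expressed or processed. Sequence the whole plasmid, because repeats recombine, and check its requirements with the lender. It might need Csy4 or galactose induction, and the scaffolds and PAMs must match the nuclease.
2. Individual guides may be weak. See whether your deletions cluster at one locus or array position, and check the targets against your strain's sequence. Replace any that fail individually.
3. Donor repair may be limiting. Use 50 to 60 bp arms and 1 to 2 µg of each donor, and confirm that each deletion removes its cut site.
4. If the nuclease and array each have a GAL1 promoter, the two can recombine in yeast, which tends to give large, unedited colonies, even without donors. In that case, screen small colonies after four to five days on selective galactose, with a few large ones for comparison.

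The quickest test is to transform equal amounts of a guide-free plasmid, the array alone and the array with donors. Good cutting should reduce colonies at least tenfold without donors. Little drop points to the plasmid or guides, while a big drop with little rescue points to the donors.

Meanwhile, restreak your double mutant on selection and retest all three loci, then cure it and target the last gene with a single guide or marker cassette. That's probably your fastest route to the strain. Go gently on drug selection, since these pump mutants can be hypersensitive.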